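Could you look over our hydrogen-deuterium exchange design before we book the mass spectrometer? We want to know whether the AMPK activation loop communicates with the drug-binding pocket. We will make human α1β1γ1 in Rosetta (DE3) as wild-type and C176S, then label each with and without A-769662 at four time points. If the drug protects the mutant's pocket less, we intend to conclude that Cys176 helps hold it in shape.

The usual approach is to label both proteins as purified and subtract their uptake, but that compares two phosphorylation states as well as two sequences. C176S from this host has no detectable phosphate on β1-Ser108, while wild-type carries roughly 60%. The figures come from separate preparations and measurements, so your own gap may differ.

Phosphorylated Ser108 stabilises the very pocket you are mapping. Without it, the mutant is activated poorly by A-769662 alone. That is known from activity assays, and it is good reason to check phosphorylation before interpreting exchange. Weak protection could otherwise pass for local misfolding or a structural link to the loop.

I would proceed as follows.

1. Grow and purify the two complexes side by side. Blot for pSer108, pThr172 and total β, including CaMKK2-treated wild-type as a positive control. Expect pSer108 in untreated wild-type but not in the mutant.
2. Run a kinase assay on untreated C176S with A-769662 and AMP together. They activate it synergistically, so this is a fair test of function.
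3. Bring both proteins to the same state, which matters more than any labelling detail. Since you want to see a stabilised pocket, first try CaMKK2 and MgATP on both, sampling until pThr172 and pSer108 plateau. For a view of unphosphorylated enzyme, try dephosphorylating both instead.
4. Remove the treatment enzyme and nucleotides, and put both samples into identical buffer.
5. Measure occupancy at both sites on undeuterated samples by mass spectrometry. Blots alone could mislead, because the substitution could affect antibody binding.
6. Run your four time points, calculate drug-induced protection within each protein, and then compare the proteins.

Book the exchange run for after the occupancy measurement, and attribute a protection difference to the substitution only when it persists between matched samples.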